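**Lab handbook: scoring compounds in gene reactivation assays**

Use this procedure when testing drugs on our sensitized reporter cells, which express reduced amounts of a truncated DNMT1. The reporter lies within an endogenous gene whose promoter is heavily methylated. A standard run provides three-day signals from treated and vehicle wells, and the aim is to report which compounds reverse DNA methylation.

1. Include EZH2 and class I HDAC inhibitors separately, because either can induce about tenfold or more here without demethylation. Truncated DNMT1 probably recruits repressors poorly.
2. Run parental cells alongside, and calculate treated-to-vehicle ratios for each line. A much weaker parental response suggests that our line is primed. Evidence is limited to one allele and background, so local calibration matters.
3. Bisulfite-sequence the promoter before reporting any compound as hypomethylating, because signal alone cannot distinguish methylation loss from relief of histone-based repression.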